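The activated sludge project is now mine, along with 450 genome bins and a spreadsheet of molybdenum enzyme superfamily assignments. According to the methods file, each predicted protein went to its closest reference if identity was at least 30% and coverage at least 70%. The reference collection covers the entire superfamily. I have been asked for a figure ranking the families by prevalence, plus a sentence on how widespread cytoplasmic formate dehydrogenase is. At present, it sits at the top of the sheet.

Many sludge bacteria respire using complex I, so where did their NuoG subunits go in this sheet? NuoG has the same fold and N-terminal iron-sulfur domains as the enzyme I am counting. Having it among the references does not protect me, because one absent ligand costs almost nothing in an alignment score. My current total is only an upper bound on detected carriers, and I know of no correction factor.

That means I must read the ligand position for every hit, however convincing its score. I will retrieve whole genes by searching the DNA, so that selenocysteine codons do not cut my translations short. Then I will align them with characterized enzymes and NuoG, using a known structure to find the metal-coordinating residue and avoid the cluster-binding cysteines.

Sequences with Cys or Sec stay, cleanly aligned sequences without them go, and the rest remain unresolved. A tree and flanking genes should corroborate the sorting. If many bins have complex I but no apparent NuoG, I will broaden the references.

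Only then will I divide carrier bins by 450, with and without unresolved cases, record the excluded fraction of hits, and redo the ranking. My sentence will claim genetic potential only.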